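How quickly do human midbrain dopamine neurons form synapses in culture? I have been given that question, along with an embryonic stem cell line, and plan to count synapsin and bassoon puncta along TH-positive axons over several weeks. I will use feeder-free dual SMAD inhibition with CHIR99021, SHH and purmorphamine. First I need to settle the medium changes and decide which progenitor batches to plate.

Most people would stain for FOXA2, see it nearly everywhere, and take out the Hedgehog agonists. That can leave EN1 low, and counting puncta on TH-positive axons would never alert me to doubtful regional identity.

There is at least one human line in which sustained purmorphamine greatly enlarges the EN1-positive population by day 13, while the proportions with FOXA2, LMX1A and OTX2 remain at the same high level. Even then, only about half the cells have EN1, so I shouldn't expect uniform staining that early.

Since I'm starting fresh, I'll add 2 µM purmorphamine and 100 ng/mL SHH (C25II) on day 1 and include purmorphamine in every patterning feed. I don't know how much my line gains from this, so sister wells will have it withdrawn earlier, with everything else identical. On day 16, I'll count EN1/LMX1A double-positive cells over total nuclei and check that FOXA2 and OTX2 have held up. If EN1 is low in both, I'll adjust the late CHIR99021 boost. Only batches with high co-expression will go onto the synapse coverslips.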